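How long would you wait before saying that something cannot happen? Frog eggs given RNA for the ion channel polycystin-2 seem electrically silent after the usual two or three days. At about a week they produce currents, possibly because the channel builds up slowly in the surface membrane.

Or consider mice with deficient uterine glands and a weak progesterone response. A signal that triggers implantation can fail on the standard day yet succeed on the next, once the uterus is ready. Both systems are capable, and both fail a test timed for something quicker. That brings me to your plan.

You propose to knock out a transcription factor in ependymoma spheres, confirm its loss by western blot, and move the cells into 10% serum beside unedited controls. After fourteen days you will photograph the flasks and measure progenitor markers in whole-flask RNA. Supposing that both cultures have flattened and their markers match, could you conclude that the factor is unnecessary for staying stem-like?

You would be treating one early observation as final, when delay and inability still look alike. Your flat controls could be the silent eggs. In H3K27M glioma, controls flatten, pass through weeks of cell death, and can then regrow spheres while knockouts fail to. I only suspect this of ependymoma, but it could make you discard the right gene.

Claim no more than a lack of difference at day fourteen. Better, pilot a million control cells per T25 flask, image weekly, and allow at least four to five weeks before comparing floating spheres. Should controls make none within a few months, the readout cannot answer you. If they do, collect spheres apart from the attached layer, where controls may silence the factor and hide the difference.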